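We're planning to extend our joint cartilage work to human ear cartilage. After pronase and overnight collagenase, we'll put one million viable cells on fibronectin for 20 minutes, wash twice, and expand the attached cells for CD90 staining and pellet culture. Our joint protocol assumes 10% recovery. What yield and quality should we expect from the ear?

You are moving a selection into a new starting population, and its selectivity may not travel with it. How much a surface retains depends on how many of the unwanted cells can also grip it. If ordinary ear chondrocytes bind fibronectin readily, 10% will be too low, and you could mistake a broad sample of the digest for a rich progenitor harvest.

Human nasal septum gives grounds for suspicion. About half its fresh cells can attach in that time. After culture they can resemble unattached and unsorted cells in growth and markers such as CD90, and they have shown no gain in matrix over unsorted cells. Even for septum, results are mixed, and none of this establishes a number for ear.

Run a pilot before ordering in bulk. Pool the supernatant and washes, count them, and subtract from the input. Handling losses inflate that estimate, so confirm it under the microscope. Then grow attached, unattached and unsorted cells from several donors, staining before and after culture. At equal passage, compare pellet matrix, collagens I and II, and differentiation, the last two being unsettled in septum. A useful selection should give pellets that outperform the unsorted ones.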